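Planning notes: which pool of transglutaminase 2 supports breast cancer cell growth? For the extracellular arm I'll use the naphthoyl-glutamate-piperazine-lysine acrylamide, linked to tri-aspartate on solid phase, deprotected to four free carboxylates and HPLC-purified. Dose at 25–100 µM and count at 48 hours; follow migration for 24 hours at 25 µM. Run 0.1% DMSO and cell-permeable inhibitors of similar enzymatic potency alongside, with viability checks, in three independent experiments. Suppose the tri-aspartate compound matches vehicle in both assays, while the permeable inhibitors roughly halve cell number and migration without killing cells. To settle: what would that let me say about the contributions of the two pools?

Your comparison depends on where each inhibitor acts, so I first considered whether the tri-aspartate compound could enter cells. Four carboxylates on a molecule this large make passive entry very slow, and endocytosis would mostly leave it in vesicles. More decisively, substantial entry would make it resemble the permeable inhibitors. Leakage cannot explain why it matches vehicle while they work.

Could it instead be failing to inhibit the extracellular enzyme? It would have to lose most of its effective concentration in the medium, even at 100 µM. That seems unlikely for a soluble, irreversible inhibitor with a mildly reactive acrylamide, when compounds of similar potency work in the same medium. An extracellular amine-incorporation assay would document engagement if you need it. Off-target activity of the permeable compounds is the other consideration. Preserved viability argues against general toxicity, and agreement between inhibitors supports a shared target, particularly if their scaffolds differ. Loss of their effect in TG2-depleted cells would firm up that attribution.

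You could say that the results support intracellular TG2 as the inhibitor-sensitive pool sustaining growth and migration in these cells, while inhibiting extracellular TG2 alone has no detectable effect on cell number at 25–100 µM over 48 hours, or on migration at 25 µM over 24 hours. Keep the wording tied to inhibition, since extracellular scaffolding roles such as fibronectin binding can survive active-site blockade, and the experiment does not separate intracellular transamidation from GTP-dependent signalling.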